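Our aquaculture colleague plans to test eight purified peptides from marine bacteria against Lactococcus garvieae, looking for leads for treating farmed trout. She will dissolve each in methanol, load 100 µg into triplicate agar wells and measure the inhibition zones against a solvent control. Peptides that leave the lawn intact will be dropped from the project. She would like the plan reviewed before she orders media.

The replication and control are sound, but one heavy dose cannot justify dropping a peptide. A cyclic depsipeptide is known to inhibit Lysinibacillus sphaericus at a few micrograms per well while producing no zone at ten times its optimum. This remains unexplained. Whether it extends to marine peptides or Lactococcus is open, and she can find out only by varying the dose.

She should prepare 0.05, 0.5, 5, 50 and 100 µg loads from one stock per peptide, always in 50 µL of methanol in 7 mm wells, and log concentration with mass. Using just one smaller load would risk missing weaker compounds.

Zones that grow or plateau can be analyzed as usual. Zones that dwindle at higher loads call for intermediate doses to locate both edges of activity, followed by a plate carrying the high-dose blanks beside an active dilution of the same stock. For those peptides she should report the lowest active, best and highest active doses instead of fitting a saturation curve.

Approve the screen with this change, and drop only peptides that are blank at every dose.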